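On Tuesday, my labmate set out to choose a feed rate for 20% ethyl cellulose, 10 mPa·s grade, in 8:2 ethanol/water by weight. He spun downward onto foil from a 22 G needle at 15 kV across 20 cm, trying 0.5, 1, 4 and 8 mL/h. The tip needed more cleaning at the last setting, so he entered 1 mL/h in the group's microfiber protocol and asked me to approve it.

I would hold off, because his series ended far below the most promising rates. With this solution, spinning deteriorates toward 10 mL/h, may still come and go at 20–60 mL/h, and can become steady at 100–150 mL/h. Four slow settings cannot reveal that reversal.

He should add 10, 30, 60, 100 and 150 mL/h, working under fume extraction with grounded foil and a pump able to push that hard. When the cone retreats into the bore, he should keep collecting. Wet splatter seems inevitable at such feeds, but ethanol loss in flight may precipitate the polymer before it fully dries. The expected product is porous microfiber, free of beads and more uniform than his protocol would give.

For each setting, he needs a ten-minute collection, its vacuum-dried mass and electron micrographs. I will approve the quickest feed that gives steady jetting and distinct, bead-free fibers on repeat runs. Those repeats matter because the range is known from only one apparatus and formulation. The protocol should also warn that the mats will be more fragile.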